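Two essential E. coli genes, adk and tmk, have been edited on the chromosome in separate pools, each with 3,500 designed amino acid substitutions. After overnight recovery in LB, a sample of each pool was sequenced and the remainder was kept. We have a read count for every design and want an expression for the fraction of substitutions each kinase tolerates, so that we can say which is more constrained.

Reads arise from any cell carrying an edit, including one that is living on enzyme made before its gene was ruined. Assume complete editing coverage. Let T be the tolerated fraction, and let r(g) be the share of lethal variants still detectable after g further generations. The detected fraction is then

D(g) = T + (1 − T)r(g).

The second term is an excess that decays at a different rate for each gene, so it does not cancel when the kinases are compared. No general value of r is known. However, D flattens towards T as r approaches zero, which gives the procedure.

Passage both pools in triplicate at OD600 of 0.5 or less, transferring about 1,000 edited cells per variant. Compute g = Σ log2(final OD/starting OD). Sequence at comparable depth at g = 0, 5, 10 and 15, taking D as the number of substitutions with at least ten reads divided by 3,500. Estimate T at a shared g where both curves have flattened, extending growth if necessary, and report the fall since recovery.

The derivation assumes that viable variants stay detectable. Slow growers may not, so flag survivors whose frequencies keep falling.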